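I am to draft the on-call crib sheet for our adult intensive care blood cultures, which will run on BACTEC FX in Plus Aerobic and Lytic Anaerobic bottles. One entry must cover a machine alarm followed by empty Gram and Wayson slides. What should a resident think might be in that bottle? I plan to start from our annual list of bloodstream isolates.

On reflection, that list mostly describes what we can see, and I need what we overlook. Staphylococci seldom slip past both stains, whereas Candida albicans does so at least a tenth of the time. Most of these bottles stay sterile, but about half the isolates from the rest are yeasts, almost all that species. I will tally our own misses by species and stain, counting patient episodes as well as isolates. For now, my entry will read: "Candidemia is not excluded. Subculture the bottle and resume incubation."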